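A test modelled on ordinary positives can be reliably wrong about the unusual ones. I've just read two examples.

Proton currents are normally identified partly by the voltage at which they reverse. In small suppressor cells from tumours, the currents are so slight that electrical leak drags this value toward zero. Enforcing the standard would probably discard many valid recordings, so pH responses and a known blocker serve instead.

Fishing tracks are normally divided into trips whenever a vessel reports from inside a port. But transmitters can go quiet around harbour, so real visits vanish and trips merge. Speed, gap length and landing receipts help recover them.

In both, the event happens without its customary evidence, and a different test reveals it.

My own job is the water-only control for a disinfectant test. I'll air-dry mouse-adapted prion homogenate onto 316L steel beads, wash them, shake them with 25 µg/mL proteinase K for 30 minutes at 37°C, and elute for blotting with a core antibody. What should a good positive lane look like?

I'd have said bands 6–8 kDa lower, but that expectation comes from digestion in suspension, and conditions that remove a marker needn't remove the thing it marks. The shift is my reversal voltage or in-port position, and bound protein is my awkward case. I could dismiss a good control as undigested, then overlook contamination after disinfection.

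The analogies can't tell me the pattern. It is simply known that resistant protein on these beads can give weaker bands at unchanged positions, with surface shielding an unproven explanation.

I'll allow for that and add matched uninfected beads, running both types with and without enzyme. Uninfected beads must go from clear signal to blank, while free homogenates confirm normal clearance and shifting. Signal persisting on infected beads then counts as resistant, whether or not it moves.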